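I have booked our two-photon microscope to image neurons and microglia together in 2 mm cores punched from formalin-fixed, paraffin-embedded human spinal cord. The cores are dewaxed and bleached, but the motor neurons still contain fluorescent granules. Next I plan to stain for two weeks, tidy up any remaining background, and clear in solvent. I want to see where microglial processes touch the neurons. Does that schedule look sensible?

You could miss real contacts if that final cleanup uses copper, because quenching after staining suppresses labeling in cleared blocks, whichever microscope reads them. Quench now, before adding antibodies. Keep the cores dark for three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, then wash in PBS for one hour, another hour, and overnight. Suppression persists through staining and clearing.

Reports from other labs are mixed, and dyes may differ. Check treated, untreated, and no-primary cores at fixed power and gain, looking for dimmer granules and preserved background-subtracted signal in each channel.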